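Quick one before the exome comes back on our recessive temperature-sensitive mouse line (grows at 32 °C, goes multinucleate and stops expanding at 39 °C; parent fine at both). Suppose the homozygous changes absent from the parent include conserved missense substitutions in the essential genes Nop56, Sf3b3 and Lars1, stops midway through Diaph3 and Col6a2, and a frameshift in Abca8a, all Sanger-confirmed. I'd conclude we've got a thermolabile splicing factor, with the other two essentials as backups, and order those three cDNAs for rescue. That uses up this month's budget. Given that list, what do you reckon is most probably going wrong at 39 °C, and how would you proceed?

A conserved missense change in an essential protein is the classic source of temperature sensitivity, so Sf3b3 is tempting. But multinucleation suggests that nuclei keep dividing while cytokinesis fails. Defective splicing could cause that indirectly, whereas faulty Nop56 or Lars1 should mainly slow growth through ribosome production or translation. None fits especially closely.

Col6a2 encodes an extracellular collagen and Abca8a a transporter, so I can set both aside. Diaph3, however, encodes the formin mDia2, which builds actin filaments for the contractile ring. A homozygous stop midway should trigger transcript decay or leave a protein without a complete actin-assembling FH2 domain. That matches the phenotype directly.

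My hesitation is that a stop is present at both temperatures. Yet warming does more than unfold mutant proteins. It also changes actin turnover, membrane properties and cortical mechanics throughout the cell. Other formins could support an adequate ring at 32 °C and fall short at 39 °C, while the parent copes because it retains Diaph3. A complete loss of function can thus expose a heat-sensitive process without any mutant protein being thermolabile, and it would be recessive. Sanger confirmation shows that the missense changes exist, but they could easily be passengers.

My best reading is that cytokinesis fails at 39 °C because the cells lack Diaph3. I favor that clearly over splicing, though the list alone can't prove it. I'd hold the three planned cDNAs and order wild-type Diaph3 first, expressing it modestly because excess formin can itself disturb actin. I'd then compare multinucleation and growth with empty vector at both temperatures. Restored division at 39 °C would identify the cause, while failure despite expression would make Sf3b3 next month's order.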